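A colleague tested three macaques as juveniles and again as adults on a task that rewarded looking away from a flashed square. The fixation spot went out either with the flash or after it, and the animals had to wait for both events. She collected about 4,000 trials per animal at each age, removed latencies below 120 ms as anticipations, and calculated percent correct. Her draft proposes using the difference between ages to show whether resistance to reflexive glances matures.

This difference cannot identify what matured, since weaker capture by the cue, fewer rule lapses and longer waiting all raise percent correct. In macaque gap tasks, capture peaks about 100 ms after the cue. Her schedule rarely elicits such saccades, and her cutoff deletes them.

She should restore the fast trials, but will probably still be able to estimate only late accuracy. Future sessions should make fixation offset the go signal, mix in unpredictable gaps of 100 and occasionally 200 ms before the flash, and permit movement during the gap. Missing juvenile trials will require new young animals.

For each animal and age, she should plot correct / (correct + errors) against saccade onset minus cue onset in sliding 30 ms bins. The main comparison is the time at which accuracy climbs back to 75%. The dip below 50% measures capture, and only the shortfall at each curve's own plateau measures lapses.

Findings differ across labs, so she should check that each animal shows a chance baseline, a dip and a plateau.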